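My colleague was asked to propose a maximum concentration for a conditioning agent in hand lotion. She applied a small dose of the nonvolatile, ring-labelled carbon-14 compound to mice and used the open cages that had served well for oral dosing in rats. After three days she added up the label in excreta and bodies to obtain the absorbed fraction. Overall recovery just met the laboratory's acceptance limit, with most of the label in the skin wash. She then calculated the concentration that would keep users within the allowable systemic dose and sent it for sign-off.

The limit should not be approved yet, because nobody collected what the mice breathed out. Metabolism can release CO₂ from a nonvolatile, ring-labelled compound in mice even if rats produce almost none. With light dermal dosing, the loss may be around a quarter of absorbed label, which would make the permitted concentration about a third too high. Her passing recovery mostly reflects unabsorbed material.

She should describe her fraction as a lower bound that may be well short of the truth. She cannot repair or cap it with rat or oral mouse data, or assign the whole deficit to CO₂. Nor should she scale it up by a standard amount, since the evidence on size is limited and noisy. It needs measuring as follows.

1. Repeat the exposure, including the lowest relevant dose, with one mouse per sealed, flow-through glass chamber. Separate urine from feces and prevent grooming of the site.
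2. Lead outgoing air through two ice-cooled isopropanol traps to catch organics, then two ice-cooled 1 N sodium hydroxide traps to catch CO₂.
3. Fit fresh traps at 4, 8, 12 and 24 hours and each day thereafter. Count them individually, and change them more frequently if a downstream partner shows breakthrough.
4. Total the CO₂, exhaled volatiles, urine, cage rinse, feces, gut contents, tissues and remaining carcass. Show washed dose-site skin apart, as potentially absorbable.
5. Seek 90–110% recovery, and weigh what is missing against what was absorbed.
6. Test for evaporation in a dosed, unoccupied chamber. Identify CO₂ by barium carbonate precipitation, and compare the trapped share with the stock's radiochemical impurity.

She can then recalculate maximum concentration = allowable daily systemic amount / (daily lotion mass × absorbed fraction). Later runs may omit traps only if a full-duration pilot under the same conditions shows exhalation to be negligible.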